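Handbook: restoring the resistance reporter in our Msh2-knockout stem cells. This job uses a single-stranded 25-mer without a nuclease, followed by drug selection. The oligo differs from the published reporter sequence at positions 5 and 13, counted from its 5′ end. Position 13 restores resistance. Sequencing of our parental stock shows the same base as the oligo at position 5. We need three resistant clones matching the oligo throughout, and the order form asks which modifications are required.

Order the usual oligo, with a locked base at position 13 and phosphodiester linkages throughout. Three phosphorothioates just inward of a 5′ substitution are useful when that substitution must enter the genome, since the arm carrying it tends to be cleaved away. Our cells already have the position 5 base, so losing that arm changes nothing in the final sequence.

1. Align the oligo with the parental read and record position 13 as the only mismatch, because the actual genome determines what needs editing.
2. Transfect actively dividing cells, since incorporation is coupled to DNA replication.
3. Include a mock transfection to reveal spontaneous resistance or incomplete killing.
4. Allow the normal recovery period before adding drug, so that corrected cells can make the resistance protein.
5. Select until the mock culture has died, then pick about six well-separated colonies. This provides spares, and no allowance is needed for loss of a second edit.
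6. Sequence across the target and freeze three confirmed clones, because survival alone does not prove the exact sequence.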